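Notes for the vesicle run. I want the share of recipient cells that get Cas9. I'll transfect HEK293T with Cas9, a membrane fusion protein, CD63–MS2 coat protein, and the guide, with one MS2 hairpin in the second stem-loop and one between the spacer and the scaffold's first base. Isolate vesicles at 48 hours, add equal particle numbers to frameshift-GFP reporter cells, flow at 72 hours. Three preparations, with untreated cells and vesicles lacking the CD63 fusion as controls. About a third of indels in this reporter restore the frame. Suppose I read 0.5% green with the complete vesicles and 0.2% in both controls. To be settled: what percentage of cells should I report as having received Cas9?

I shouldn't report a delivery percentage from this run. Subtracting background and tripling gives about 0.9%, but that at best estimates edited cells, and this guide is probably close to inactive.

Could the hairpins be spoiling cutting? The second stem-loop protrudes from Cas9 and tolerates MS2 well, but the spacer–scaffold junction does not. Cas9 holds the bases immediately before the scaffold as the seed, which must pair with the DNA beside the PAM. A hairpin of roughly 20 nucleotides there occupies the seed position and pushes the real spacer out of register. Vesicles could therefore deliver Cas9 to many cells and leave almost all of them dark. The controls carry no working guide either, so they can't distinguish failed cutting from failed delivery, and the 0.3-point excess can't be converted into uptake.

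I'll move that hairpin to the tetraloop, compare the rebuilt guide with an untagged one by direct transfection with Cas9 into reporter cells, and then repeat. Tripling the background-corrected green fraction will then give a rough lower bound on delivery.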